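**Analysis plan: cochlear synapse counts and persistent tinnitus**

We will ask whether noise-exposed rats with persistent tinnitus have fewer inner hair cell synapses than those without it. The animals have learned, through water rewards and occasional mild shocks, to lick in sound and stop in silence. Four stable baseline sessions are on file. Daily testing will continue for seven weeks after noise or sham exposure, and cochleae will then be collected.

Group labels will come only from sessions that retain each rat's training shock current and schedule, including for shams. At most half of silent licks will be punished, capped at two shocks per preceding band and ten per session. Withdrawing shock would lift even controls above baseline and mix unaffected ears into the tinnitus group, whereas limited punishment can leave tinnitus-like licking intact. Provided shams stay suppressed, we will compare synapse counts between exposed rats consistently above their baseline upper limit in any band during weeks five to seven and those remaining within it.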